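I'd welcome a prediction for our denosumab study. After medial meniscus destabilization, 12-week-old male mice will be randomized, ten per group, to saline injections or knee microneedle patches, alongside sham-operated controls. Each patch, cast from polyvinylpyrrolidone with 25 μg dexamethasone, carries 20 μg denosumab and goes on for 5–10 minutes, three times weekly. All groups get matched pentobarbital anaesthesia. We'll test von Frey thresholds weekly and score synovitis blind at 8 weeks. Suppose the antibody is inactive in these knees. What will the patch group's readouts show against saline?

The patch group will probably still do better than saline, with higher von Frey thresholds and lower synovitis scores, because every patch also delivers dexamethasone.

In a mouse of roughly 25 g, 25 μg is about 1 mg/kg, given three times weekly. That is a substantial anti-inflammatory dose, and even partial delivery could act both locally and systemically. I would expect thresholds to move partway towards sham values and synovitis to be milder at 8 weeks, although the size of either effect is uncertain with ten mice per group.

Could needling or the dissolving polymer also help? Any effect should be small by comparison, since the needles stop in the skin and polyvinylpyrrolidone is largely inert. Anaesthesia is matched, so it won't explain a difference.

Add a group receiving identical dexamethasone patches with an isotype-matched antibody in place of denosumab. Only improvement beyond that group can be credited to denosumab. Your supposition is also realistic, because denosumab does not appreciably neutralize mouse RANKL, so use an anti-mouse RANKL antibody or humanized RANKL mice.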